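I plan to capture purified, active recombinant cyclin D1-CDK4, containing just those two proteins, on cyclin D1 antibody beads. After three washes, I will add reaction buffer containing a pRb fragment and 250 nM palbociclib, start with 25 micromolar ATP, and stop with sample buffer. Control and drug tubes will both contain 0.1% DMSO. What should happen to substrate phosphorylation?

Solvent effects are the common worry, but your DMSO is matched.

Assaying an inhibitor's target on washed beads can mislead when the drug is rinsed away, or when treatment has changed the collection of complexes being captured. Thus cyclin D1 precipitates from palbociclib-treated cells stay active although p21 precipitates lose activity, probably because the active kinase is p21-free and has shed the drug.

Neither process is available in your tubes. There is no p21 to gain or lose, and the inhibitor arrives after the last wash and remains throughout the reaction. Expect substantially less phosphorylation of the fragment. Use equal bead aliquots, stay within the linear reaction period, and read the drop from vehicle as direct inhibition.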